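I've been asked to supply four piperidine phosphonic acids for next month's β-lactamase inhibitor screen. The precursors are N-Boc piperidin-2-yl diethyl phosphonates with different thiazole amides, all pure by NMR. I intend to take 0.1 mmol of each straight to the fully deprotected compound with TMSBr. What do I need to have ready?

I need 3-mercaptopropyl silica and triethylamine. If I use TMSBr by itself, I should expect some N-alkylated material in my screening compounds, probably from liberated ethyl bromide.

I'll vacuum-dry each precursor with 3.5 equivalents of the silica, suspend it in dry acetonitrile and stir in 6.0 equivalents of triethylamine. The TMSBr, 5.0 equivalents, goes in last, dropwise at 0 °C. Then I'll allow 12–48 hours at room temperature for complete deprotection. Both additives go on my reagent order today.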